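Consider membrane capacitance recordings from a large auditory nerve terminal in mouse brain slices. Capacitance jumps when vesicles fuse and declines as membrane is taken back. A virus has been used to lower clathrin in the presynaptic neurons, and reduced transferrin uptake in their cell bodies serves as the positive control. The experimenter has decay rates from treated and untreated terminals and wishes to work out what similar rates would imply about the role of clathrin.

Let c be background-subtracted clathrin staining divided by control staining. Suppose uptake fails below c = u and retrieval below c = r. Blocked uptake establishes only c < u. Whenever r < c < u, retrieval looks normal despite needing clathrin. In cultured neurons, a quarter remaining can lie within this interval, whereas an eighth lies below it, even at physiological temperature. Therefore, measure c across depletions reaching 0.1 or less, and plot uptake and initial capacitance decay rate against it. Evidence across labs is mixed, so locate both thresholds in this terminal yourself.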